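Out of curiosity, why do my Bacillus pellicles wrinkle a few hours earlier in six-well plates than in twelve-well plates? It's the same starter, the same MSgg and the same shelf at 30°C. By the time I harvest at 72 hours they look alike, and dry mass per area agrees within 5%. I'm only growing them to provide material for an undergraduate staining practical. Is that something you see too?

It's most likely an ordinary effect of well geometry, and nothing is wrong. I don't grow pellicles myself, but a shift of a few hours between plate formats is unsurprising. Wrinkles form when the growing film is compressed against the walls and buckles, so their timing depends on both growth and the vessel.

A few things could tip it in favour of the six-well plates:

- The medium depth may differ. A six-well has about 9.6 cm² of surface and a twelve-well about 3.8 cm², so unless you scale the volume by about 2.5, you change the oxygen supply and the number of cells beneath each patch of surface.
- The plates may warm up and evaporate at slightly different rates, which can nudge the start of matrix production.
- A wider well has more flat surface away from the meniscus, so the first wrinkles may form more freely or simply be easier to spot.

With the same appearance and dry mass per area within 5% at harvest, either will serve for the staining practical. Use twelve-well plates if you'd like one pellicle per student or pair, and six-well plates for bigger pieces to share. Should curiosity win, try 5 mL against 2 mL in your next batch, which gives nearly equal depths, and see whether the gap closes.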